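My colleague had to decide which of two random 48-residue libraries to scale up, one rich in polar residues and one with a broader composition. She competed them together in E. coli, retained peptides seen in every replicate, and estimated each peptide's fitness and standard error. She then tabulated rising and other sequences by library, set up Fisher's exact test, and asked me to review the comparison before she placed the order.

Supposedly random libraries can harbor families of nearly identical peptides, which pass abundance filters and recur across replicates. Her test treats every relative as fresh evidence. If one family fills a fifth of a library's entries, its luck could decide the purchase. Evidence on how common such families are is sparse, so she should look directly.

She should compute residue mismatches for all pairs, counting flanks and using edit distance for length variants. Next she should apply single-linkage clustering at increasing cutoffs and settle on one where assignments are stable. If none is, she should check alignments and see whether the preferred library changes with the cutoff.

After checking where the hits concentrate, she should retain each family's most precise member, the one with the largest 1/SE², even when a sibling looks fitter. The table, test and intervals should then be rebuilt from those representatives, with sequence totals shown alongside.

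Her present table is valid if there are only singletons. Neither version reveals anything about peptides lost before counting.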